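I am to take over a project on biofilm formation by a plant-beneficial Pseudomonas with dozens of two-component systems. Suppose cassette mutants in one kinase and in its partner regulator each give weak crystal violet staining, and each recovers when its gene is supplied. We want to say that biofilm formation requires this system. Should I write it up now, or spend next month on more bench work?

I need to ask what these strains still contain. Each may make one protein without its partner. Supplying the missing gene restores both its function and the pairing, so rescue doesn't tell me which loss hurt.

For one Burkholderia pair, either cassette disruption impairs swarming while disrupting both leaves it vigorous. Cross-talk from the leftover protein might explain that, as might cassette effects. For my biofilms it is only a risk, but one more strain could reverse our conclusion.

I'll build the double mutant and stain two independent isolates beside both singles and the parent, keeping readings below saturation. Beforehand, I'll fix the smallest loss of biofilm that matters. If the isolates disagree or fall in between, I'll add replicates and look for secondary mutations.

If the double is defective and both genes together rescue it, under selection and against an empty-vector control, I can write "required". If it matches the parent, with a confidence interval excluding my preset loss, I'll write "dispensable under these conditions". Next month goes to the bench.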